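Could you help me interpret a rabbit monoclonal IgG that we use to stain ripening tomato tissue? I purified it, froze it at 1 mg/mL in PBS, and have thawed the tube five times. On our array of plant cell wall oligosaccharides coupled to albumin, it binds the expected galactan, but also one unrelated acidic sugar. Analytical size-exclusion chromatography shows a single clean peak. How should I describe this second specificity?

Patterns like this can arise when IgG is frozen in plain buffer. Damaged molecules gain selective-looking binding, probably by aggregating or partly unfolding, even while the chromatogram looks normal. Before claiming a second specificity, purify fresh antibody and keep some unfrozen. Add 0.2 M trehalose or 1% bovine serum albumin to the remainder before freezing single-use aliquots; additives are not known to repair your old tube. Evidence across antibodies and arrays is thin, so compare fresh and repeatedly frozen control IgG on your slides to identify artifact-prone spots. Distrust the acidic sugar if it is among them or your unfrozen antibody ignores it.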